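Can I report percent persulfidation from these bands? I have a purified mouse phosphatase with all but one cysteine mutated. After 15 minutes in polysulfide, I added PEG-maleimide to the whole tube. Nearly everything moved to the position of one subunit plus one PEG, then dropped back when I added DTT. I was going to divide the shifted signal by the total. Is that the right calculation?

That ratio measures labeling yield. You could get the same value from free persulfide or from protein that was all covalent dimer, since sulfur bridges between subunits can come apart during labeling and leave PEG attached through a reducible bond. For now, write "a DTT-reversible adduct consistent with either a persulfide or a labile sulfur bridge."

To go further, repeat the treatment and hold some protein back before adding the maleimide. Load it beside your two existing conditions on non-reducing SDS-PAGE, and skip the boiling. From that held-back sample, calculate dimer/(dimer + monomer). This estimates how much protein was crosslinked, and that share cannot be counted as free persulfide. Do this for every mutant, because removing a cysteine can send its former partner to another subunit.

Then measure intact masses with and without iodoacetamide. A trapped persulfide adds 89 Da, comprising 32 for sulfur and 57 for alkylation. Look in the dimer range too.

Nobody can promise that your phosphatase forms such bridges, as the evidence is narrow. The extra lane will tell you.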